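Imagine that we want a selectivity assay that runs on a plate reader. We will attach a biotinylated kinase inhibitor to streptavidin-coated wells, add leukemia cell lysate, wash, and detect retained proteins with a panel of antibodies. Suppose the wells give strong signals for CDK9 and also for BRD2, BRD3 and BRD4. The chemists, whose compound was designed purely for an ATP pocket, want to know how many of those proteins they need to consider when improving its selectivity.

Compete the capture with a BET inhibitor and with MgATP, in separate wells, before you cross anything off. From one lysate, set up ligand-free wells and ligand-coated wells containing vehicle, saturating I-BET151, or MgATP. Read BRD4, BRD2 or BRD3, and CDK9 under every condition. Direct binding is supported when the BET signals exceed background, disappear with I-BET151 while CDK9 remains, and remain when MgATP strips CDK9 away.

Why not simply say that CDK9 brought its partners? On beads, chemically diverse kinase inhibitors enrich these three BET proteins together, and LY294002 binds the first bromodomain of BRD4 itself. A compound needs no obvious acetyl-lysine mimic for this to be possible. Adding excess free compound won't resolve the question, since it removes both targets and whatever is attached to them.

That knowledge comes from beads, and not every kinase ligand need behave this way. For a new compound on a plate, it gives us a starting assumption, which those four conditions will check. So tell the chemists that all three BET proteins are putative direct binders, though they could be arriving indirectly, and keep them on the selectivity panel.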